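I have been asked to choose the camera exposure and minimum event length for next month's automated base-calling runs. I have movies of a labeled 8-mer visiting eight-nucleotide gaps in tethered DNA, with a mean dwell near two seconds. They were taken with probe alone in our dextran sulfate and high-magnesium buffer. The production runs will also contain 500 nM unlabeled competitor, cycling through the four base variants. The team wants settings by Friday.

My settings depend on how long events last with competitor present, and these movies cannot tell me that. Reusing two seconds would assume that the competitor only takes vacant sites. At 500 nM, the matching oligo may markedly shorten events even though we designed no toehold. My length filter would then discard real binding, and I would mistake the loss for fewer arrivals.

I will first record known targets at 0, 100, 300 and 500 nM, using matched and single-mismatch competitors separately. For each condition I need event frequency and mean dwell, weighting the lifetimes by population if two exponentials are required. I can try 1/τ = 1/τ₀ + kC to interpolate across concentration C, with k fitted.

Then I will choose an exposure that gives several frames per typical event in the fastest condition, and keep the length cutoff well below that dwell. A faster recording will reveal missed events, and a closing probe-only movie will reveal site loss.

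Other groups' experience is mixed. If my titration shows no shortening, the two-second figure can stand.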